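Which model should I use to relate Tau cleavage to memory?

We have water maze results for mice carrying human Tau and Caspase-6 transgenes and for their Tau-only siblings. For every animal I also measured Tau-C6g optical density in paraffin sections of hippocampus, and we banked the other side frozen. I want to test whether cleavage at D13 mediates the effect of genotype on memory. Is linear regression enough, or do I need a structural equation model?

Neither will help until the mediator is known to measure cleavage. Tau-C6g produces neuronal staining in paraffin sections even from mice that have no epitope for it. Whatever it binds there could supply all of your optical density. If that target varies with neuronal health, you might even get convincing mediation with no D13 cleavage involved.

Remeasure from the banked tissue by denaturing immunoblot.

1. Make RIPA lysates with protease and phosphatase inhibitors from both genotypes, and add wild-type or Tau-knockout hippocampus.
2. Generate a cleaved reference by treating roughly 200 ng of recombinant human Tau with 330 ng of active Caspase-6. Use one-hour and four-hour incubations at 37°C, plus an untreated tube.
3. Build a check for false negatives. Hold lysate containing human Tau at 95°C for five minutes and centrifuge away the endogenous caspases. Precipitate the soluble fraction with acetone, take it up in caspase buffer, and treat 100 µg as above.
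4. Resolve the controls and around 20 µg per animal by SDS-PAGE. Incubate the membrane overnight at 4°C in Tau-C6g, titrated to detect only the digested form of recombinant Tau. Use a light-chain-specific secondary, since mouse heavy chains migrate near Tau.
5. Probe replicate membranes with Tau12 and a total Tau antibody. Digestion should remove the first signal and spare the second.

Only quantify a Tau-sized band that is absent from both epitope-free brain and untreated recombinant Tau. It must also exceed the level in Tau-only siblings before you attribute it to Caspase-6. Such a band, measured in the linear range and normalized to total Tau, would be a candidate mediator.

Do not enter empty lanes as zero cleavage. This antibody can fail on cleaved brain-derived Tau while detecting the recombinant reference, and step 3 is how you check for that. Validation is sparse, and the blot has not been shown to detect cleavage arising in living mice. You may have to report the genotype effect on memory and leave mediation open.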